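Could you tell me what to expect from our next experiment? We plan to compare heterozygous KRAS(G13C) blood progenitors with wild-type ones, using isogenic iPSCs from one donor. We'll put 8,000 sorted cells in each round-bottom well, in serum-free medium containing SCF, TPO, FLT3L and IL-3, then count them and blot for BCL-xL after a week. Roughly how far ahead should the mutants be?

Most people would first ask about genetic background, but your isogenic pair takes care of that.

What catches my eye is that a single recipe has to serve both lines. When the things being compared have different optima, choosing the conditions can amount to choosing the winner. In yeast-based herbicide tests, acidifying the medium makes one compound stronger and another weaker, probably in part by altering uptake, so one pH gives a misleading picture.

For your lines the influential setting is the cytokine mix, and the mutants may well finish behind. They can have more cells in S phase and less death than wild type in SCF plus FLT3L, but produce fewer cells in mixtures containing IL-3. Stress from combining IL-3 with mutant RAS is a plausible, unproven explanation. With only your planned medium, you could miss a real advantage altogether.

I can't give you a fold difference, and labs don't all agree even on the pattern, so check it yourself. Keep your cocktail and add two arms, SCF plus FLT3L with and without IL-3. Use counting beads to get the mutant-to-wild-type ratio in each, over independent differentiations. Your blot may show extra BCL-xL even if the mutants lose, since it samples survivors. To explain the counts, measure EdU incorporation and Annexin V/7-AAD, without gating out the dying cells.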